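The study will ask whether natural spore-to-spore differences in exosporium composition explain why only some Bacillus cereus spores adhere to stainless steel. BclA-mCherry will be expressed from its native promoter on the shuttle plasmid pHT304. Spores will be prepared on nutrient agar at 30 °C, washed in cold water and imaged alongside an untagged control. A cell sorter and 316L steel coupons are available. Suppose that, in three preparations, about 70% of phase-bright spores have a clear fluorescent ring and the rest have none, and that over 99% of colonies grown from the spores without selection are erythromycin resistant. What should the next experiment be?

Sorting ringed from dark spores and comparing their adhesion to steel would answer the question only if the ring reports a difference that also exists in unmodified spores. The three preparations show that the split is reproducible, but an effect of the construct would be equally reproducible.

Plasmid loss is the most obvious alternative, and it fits poorly. Over 99% of the colonies are resistant, whereas about 30% of the spores are dark. BclA is made in the mother cell, so resistance inherited through the forespore is slightly indirect evidence, but wholesale loss from mother cells alone is implausible. Immaturity is also a weak explanation, since only phase-bright spores were scored, and autofluorescence is covered by the untagged control.

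The harder issue is that the fusion is itself a building material of the surface under study. BclA forms the outermost nap, which influences hydrophobicity and contact with steel. A plasmid carried in several copies adds a bulky variant that competes with chromosomally encoded BclA for anchoring sites and may form mixed trimers with it. Variation in dosage, incorporation or cleavage could leave dark spores with a perfectly normal nap, while ringed spores carry an altered one. The sorted fractions might then adhere differently because of mCherry itself, producing exactly the result hoped for. Imaging the untagged control cannot expose this, because its native BclA is invisible.

The next experiment should therefore be anti-BclA immunofluorescence on plasmid-free spores, with the tagged strain prepared and stained in parallel, using a dye well separated from mCherry. A comparable BclA-poor fraction in the wild type, together with weak staining of the dark tagged spores, would support natural variation and justify sorting. Uniform wild-type staining would indicate that the split belongs to the reporter. An artifact is a substantial risk rather than an established fact, but it is likely enough that the sorter and coupons should wait for this comparison.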